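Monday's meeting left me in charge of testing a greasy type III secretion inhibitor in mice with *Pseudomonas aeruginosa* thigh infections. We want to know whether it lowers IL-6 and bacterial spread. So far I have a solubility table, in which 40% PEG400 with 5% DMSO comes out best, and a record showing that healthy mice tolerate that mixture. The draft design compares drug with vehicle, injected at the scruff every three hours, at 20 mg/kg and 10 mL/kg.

What would my control mice actually be receiving? They would get PEG400 concentrated enough to halt *P. aeruginosa* in culture, plus DMSO, and both dampen inflammation. I would like to trust dilution between scruff and thigh, but this mixture can lower cytokines and organ burdens from a distance. Subtracting the control cannot bring back disease that the solvent has already removed, so a useful inhibitor might look worthless. Tolerability in healthy mice says nothing about that.

Inactivity therefore outranks the solubility table. Dose divided by volume gives 2 mg/mL, which I will attempt from dry powder in aqueous 2-hydroxypropyl-β-cyclodextrin at 10–20% w/v. Once pH and tonicity are right and it is clear, I will sterile-filter it and verify content and stability.

Support for this concern in animals is narrow, and my replacement is unproven, so I will test it. Nutrient-matched growth curves come first, followed by blank vehicle against equal-volume saline in infected mice, dosed and sampled as planned. Only a shift much smaller than the expected drug effect passes. Both groups stay in the final design.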